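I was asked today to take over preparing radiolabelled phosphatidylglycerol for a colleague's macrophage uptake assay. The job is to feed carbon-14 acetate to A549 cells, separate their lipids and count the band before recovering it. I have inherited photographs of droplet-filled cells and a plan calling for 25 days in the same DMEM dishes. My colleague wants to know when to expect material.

Counts in that band come from lipid made while the label is present, so stored droplets promise me nothing. Unsplit A549 cells progressively lose phosphatidylglycerol synthesis, leaving almost none by day 25, when many are dying. I will instead plate 3,000 cells per square centimetre, begin serum-free labelling at 0.5 µCi/mL on day 2, and extract on day 4. That timing rests on limited evidence and concerns output per unit protein. Because I need total yield, I will also check band counts per dish on days 7 and 10.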